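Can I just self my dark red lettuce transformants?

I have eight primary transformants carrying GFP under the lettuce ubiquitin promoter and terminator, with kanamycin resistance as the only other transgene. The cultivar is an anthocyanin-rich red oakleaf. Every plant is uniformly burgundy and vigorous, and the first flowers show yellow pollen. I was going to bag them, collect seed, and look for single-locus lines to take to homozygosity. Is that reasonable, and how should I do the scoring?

Yes, self them. Deep red color is a warning in lettuce when it comes from RUBY expressed strongly from the native ubiquitin promoter. Those plants can look excellent and make yellow pollen yet set only about 0–50 selfed seeds, apparently from male sterility, so they need wild-type pollen from the first flower or a weaker cassette. Your construct carries GFP, and the burgundy is the cultivar's own anthocyanin. The RUBY problem gives no reason to blame the promoter when it drives another gene.

1. Label each plant and cover its flowering stalk with a breathable bag, removing any heads that opened beforehand.

2. Collect ripe heads about two to three weeks after they flower, keeping each parent's seed separate. Expect roughly the cultivar's normal yield, often a thousand seeds or more, although any regenerant can occasionally disappoint.

3. Dry and clean the seed, and count the filled ones.

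4. Germinate about 100 per line alongside untransformed controls. Score GFP in the young roots, where leaf pigments will not interfere.

5. Compare the counts with the expected positive fraction, 1 − (1/4)^k, for k unlinked loci. One locus gives 3:1, and two give 15:1. Sum (observed − expected)²/expected over both classes, and reject a ratio at the 5% level if the total exceeds 3.84. If negatives are in excess, use PCR to check for a silent transgene.

6. From each line fitting 3:1, grow about ten positive seedlings and self them. One third should be homozygous, so for a harmless insertion the chance of missing a homozygote is (2/3)^10, just under 2%.

7. Score about 30 offspring from each of those plants. Keep the families in which every seedling fluoresces, since a hemizygous parent would give about a quarter negatives.

You have no need to raise pollen donors or rebuild the construct.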